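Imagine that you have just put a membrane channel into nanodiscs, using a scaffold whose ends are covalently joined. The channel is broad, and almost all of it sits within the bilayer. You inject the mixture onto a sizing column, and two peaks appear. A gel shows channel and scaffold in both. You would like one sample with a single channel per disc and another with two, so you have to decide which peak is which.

Begin by comparing the width of two channels with the room inside the belt, which is the disc diameter minus about 2 nm. If the pair needs all that room or more, expect an oval disc with little lipid.

Why does that matter? Your instinct says that more protein elutes sooner. But the column responds to the size of the whole particle, and this particle has a capped perimeter. One channel sits in a wide pool of lipid. A second takes the place of much of that pool.

You can put numbers on it. The lipids remaining are 2(A − nP)/0.6, where A is the enclosed area, n counts the channels, and P is each one's footprint, hole and all, in square nanometers. If the second channel removes a large share, pencil in the later peak as the pair. It may even run where a single channel in a smaller scaffold does.

I say pencil because we don't know how general this is. Collect each peak separately, and count the channels in cryo-EM class averages.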